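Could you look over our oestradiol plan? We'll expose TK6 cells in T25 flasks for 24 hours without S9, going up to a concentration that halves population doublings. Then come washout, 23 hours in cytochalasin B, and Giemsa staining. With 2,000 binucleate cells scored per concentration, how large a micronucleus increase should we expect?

You're putting a brake on the cells while keeping the standard stopping time, and an unfinished response can look just like a nonexistent one. Some enzyme inhibitors seem reversible after an hour yet inactivate lastingly overnight, probably because their final bond is slow to form.

Your single day resembles that first hour. You may see no increase and wrongly clear oestradiol, probably because arrested cells haven't yet divided in its presence.

This false negative can occur despite adequate toxicity, and time after washout won't replace time in the compound. Add a 48-hour exposure with its own controls and closely spaced doses up to about 75 µM. Then wash and give 23 hours in 4.5 µg/mL cytochalasin B before deciding whether oestradiol is negative.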